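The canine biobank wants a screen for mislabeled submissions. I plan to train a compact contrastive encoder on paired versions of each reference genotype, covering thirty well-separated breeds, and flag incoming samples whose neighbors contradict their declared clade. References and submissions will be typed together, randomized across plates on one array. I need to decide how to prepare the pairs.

Batch effects are the obvious worry, but one array and randomized plates keep them from tracking sample source.

What matters more is that I train on self-recognition and then depend on recognizing kin. When two versions agree perfectly wherever both are readable, a model can probably pair them by private details that are useless for strangers. Pairs made only by masking would be like that. Expect roughly fourfold more misplaced newcomers than with allele flipping, which here means correctly labeled tubes sent for needless retyping. More aggressive masking is no cure.

I'll therefore build the pairs mainly from one-allele changes that carry no flag: 0 and 2 go to 1, while 1 goes to 0 or 2 on a coin toss. Each view gets a fresh rate, uniform between roughly zero and 0.99, however unbiological that looks. Then I'll add supplementary masking at an independent rate and one-hot encode the four states. Before screening anything, I'll estimate false alarms by classifying verified, held-out dogs from their three nearest references.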